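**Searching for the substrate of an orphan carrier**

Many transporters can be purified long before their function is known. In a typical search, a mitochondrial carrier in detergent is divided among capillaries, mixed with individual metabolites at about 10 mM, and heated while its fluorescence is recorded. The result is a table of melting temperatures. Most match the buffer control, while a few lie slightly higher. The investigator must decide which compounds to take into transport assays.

Some solutes stabilize carriers irrespective of what they transport. Glycine and alanine can do so by about 0.5–1°C at just 10 mM, which may be half the shift given by a true substrate. Ranking compounds against buffer therefore yields false positives. Close replicates, chemical resemblance among hits and an otherwise inactive library do not exclude them.

Specificity is tested by changing the protein. Select several family members with known substrates unrelated to the hits, such as the phosphate, ADP/ATP and dicarboxylate carriers. Measure every hit on these and the target at 10 and 50 mM, in matched buffer, detergent and lipid. For each protein, calculate ΔTm = Tm(with compound) − Tm(without compound), taking errors from independent preparations.

At each concentration, favor compounds that shift only the target, or shift it far more than the panel. Comparable shifts across proteins are probably nonspecific. Confirm candidates in liposomes, because binding does not demonstrate transport.

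Evidence for this effect covers few carriers. In another family or detergent, its size must be measured afresh with a suitable panel.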